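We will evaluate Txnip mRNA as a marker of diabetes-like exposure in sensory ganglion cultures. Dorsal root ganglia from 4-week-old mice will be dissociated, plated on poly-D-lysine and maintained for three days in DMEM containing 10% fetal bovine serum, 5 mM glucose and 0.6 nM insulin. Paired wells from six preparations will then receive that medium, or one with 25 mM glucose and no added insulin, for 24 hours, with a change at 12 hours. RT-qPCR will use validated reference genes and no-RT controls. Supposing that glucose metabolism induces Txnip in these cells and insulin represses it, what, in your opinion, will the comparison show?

The two changes in the test medium push Txnip in the same direction. Raising glucose from 5 to 25 mM supplies more of the metabolic signal that induces transcription, while withdrawing added insulin relieves repression. The serum will contribute a little insulin to both media, but at 10% it should supply much less than the 0.6 nM supplement. Txnip transcription typically responds within hours, so 24 hours is ample, and the change at 12 hours helps keep the control wells from running short of glucose.

The extra glucose also adds about 20 mOsm per litre, which raises the question of whether the cells could be responding to osmotic pressure. That is an increase of roughly 6% on a medium already a little above 300 mOsm per litre. Strong hypertonic responses are usually provoked with additions of around 100 mOsm or more, and glucose enters cells, which further reduces its effective osmotic pull. For osmolarity to explain the result, this mild shift would have to rival a fivefold rise in glucose and the loss of insulin, both of which regulate the gene on the stated assumptions. That is implausible, and a mannitol control would be unlikely to alter the conclusion.

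Pairing wells within six preparations removes much of the variation in dissection and cell composition. Validated reference genes and no-RT controls make the expression measurement credible. The readout represents the whole culture of neurons and supporting cells under the combined exposure, which suits the aim of evaluating a marker.

I expect Txnip mRNA to be clearly higher in the high-glucose wells without added insulin, consistently across preparations and perhaps by a few-fold as a rough estimate. That would support its use as a marker of diabetes-like exposure in these cultures.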